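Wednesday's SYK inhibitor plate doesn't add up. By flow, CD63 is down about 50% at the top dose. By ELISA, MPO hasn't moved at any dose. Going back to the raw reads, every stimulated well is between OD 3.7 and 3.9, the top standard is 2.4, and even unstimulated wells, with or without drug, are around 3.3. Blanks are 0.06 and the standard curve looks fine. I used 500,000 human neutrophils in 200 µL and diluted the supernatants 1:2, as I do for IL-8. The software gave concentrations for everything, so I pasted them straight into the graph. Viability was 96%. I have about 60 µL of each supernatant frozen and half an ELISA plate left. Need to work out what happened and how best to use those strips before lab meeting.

Your ELISA is saturated, so it could be hiding a drug effect. MPO is far more abundant than IL-8, and 1:2 was too little dilution. Discard those extrapolated concentrations.

1. Thaw one stimulated vehicle and one unstimulated supernatant on ice. Serially dilute 5 µL of each to 1:100, 1:400, 1:1,600 and 1:6,400.
2. Run these on one strip, with standards on another. Choose a dilution putting stimulated vehicle in the upper middle of the curve.
3. Use the last four strips for fresh standards and 12 samples in duplicate, prioritizing vehicle, the dose series and unstimulated controls with and without drug, which may need less dilution.

If unstimulated MPO still approaches stimulated, suspect handling activation or cell carryover. Judge release by the new MPO values, which needn't match your 50% because CD63 also travels on other vesicles. If time runs out, show CD63 and report MPO as above range, repeat pending.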